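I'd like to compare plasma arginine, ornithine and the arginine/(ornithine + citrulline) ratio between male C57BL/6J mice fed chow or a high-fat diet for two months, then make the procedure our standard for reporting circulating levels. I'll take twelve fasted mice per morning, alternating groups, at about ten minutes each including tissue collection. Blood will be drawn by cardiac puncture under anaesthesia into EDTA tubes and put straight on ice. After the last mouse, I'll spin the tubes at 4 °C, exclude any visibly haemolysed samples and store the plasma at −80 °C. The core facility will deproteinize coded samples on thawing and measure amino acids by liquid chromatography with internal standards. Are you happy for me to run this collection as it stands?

The design handles several concerns well. Alternating groups balances time of day and fasting duration, coding protects the analysis, and internal standards correct for losses during extraction and measurement. Those standards cannot, however, correct for changes that occur before they are added.

That makes the interval between puncture and deproteinization important. Twelve mice at ten minutes each leaves the first tube as whole blood for nearly two hours, while the last waits only minutes. During that time, arginine can enter cells or be hydrolysed by arginase, whether released from blood cells or already circulating from the liver. The product is ornithine, so each conversion lowers the ratio's numerator and raises its denominator. For illustration, starting with 100 µM arginine and 60 µM each of ornithine and citrulline, converting just 15 µM would lower the ratio by about a quarter.

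The stated safeguards do not rule this out. Ice slows the enzyme without stopping it, and EDTA cannot be relied upon to strip its bound manganese. Excluding visibly haemolysed samples misses both slight haemolysis and liver-derived enzyme. Freezing preserves arginase, which can act again as the plasma thaws.

Alternation would offer some protection for the comparison if both groups lost arginine at the same rate. However, a high-fat diet can injure the liver and may raise plasma arginase, so equal waiting times could produce unequal conversion and create or exaggerate a diet effect. The size of that error is unmeasured here, but it would resemble the very biology being sought. Even equal conversion would bias the absolute values, which the procedure is meant to report as circulating levels.

I would therefore not approve the collection as it stands. Spin each tube cold within a few minutes of its draw, using a second person if necessary. Then immediately deproteinize a measured plasma aliquot with the core's precipitant and internal standards, before storing it at −80 °C. With those two changes, the collection can go ahead.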